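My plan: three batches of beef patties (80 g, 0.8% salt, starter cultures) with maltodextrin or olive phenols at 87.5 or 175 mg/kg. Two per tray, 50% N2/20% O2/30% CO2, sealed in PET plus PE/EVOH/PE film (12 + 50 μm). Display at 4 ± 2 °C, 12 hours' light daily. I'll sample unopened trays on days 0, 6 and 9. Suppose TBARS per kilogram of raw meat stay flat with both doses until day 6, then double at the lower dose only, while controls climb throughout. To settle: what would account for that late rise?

TBARS are expressed per kilogram of raw meat, so water loss could raise them without any further oxidation. To double the value that way, however, an 80 g patty would have to lose about 40 g between days 6 and 9. These trays stay sealed and cold, the headspace saturates quickly, and the polyethylene layers pass little vapour. Evaporation and condensation should cost roughly a percent or two of the weight at most. The higher-dose patties would also lose the same amount, yet their values stay flat. Drying cannot explain the rise.

The likely cause is that the lower dose has run out of protective capacity. Olive phenols intercept lipid radicals and are consumed in doing so, while 20% oxygen, salt, haem iron and daily light keep generating more. The steady climb in the controls shows that this pressure is present throughout. While enough phenol remains, oxidation stays in its lag phase. Once too little is left, chain propagation accelerates and hydroperoxides break down to malondialdehyde and the other aldehydes that TBARS detects. Starting with twice as much keeps the higher-dose patties above that threshold for longer.

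The result would therefore reflect a dose-dependent delay in lipid oxidation. At 87.5 mg/kg, protection lasts through day 6 and gives way between days 6 and 9, while at 175 mg/kg it lasts to at least day 9.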